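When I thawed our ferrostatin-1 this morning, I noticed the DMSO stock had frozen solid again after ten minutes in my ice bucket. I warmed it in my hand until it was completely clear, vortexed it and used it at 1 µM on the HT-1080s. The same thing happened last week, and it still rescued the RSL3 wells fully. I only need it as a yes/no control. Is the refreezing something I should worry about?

No, that's normal. DMSO freezes at about 18.5 °C, so it will solidify on ice and sometimes even on a cool bench. Warming it until completely clear and vortexing was the right thing to do, and last week's full rescue of the RSL3 wells shows that the stock tolerates it. At 1 µM you are also well above the concentration needed to protect HT-1080s, so a small loss of potency wouldn't affect a yes/no control.

Carry on with the same stock. Just keep it in a rack at room temperature while you dose, capped and out of bright light, then return it to the freezer. Let it warm up before opening, because DMSO takes up water from the air. If you'll be using it for months, splitting it into 10 to 20 µL aliquots makes thawing quicker and gives you a fresh tube to try if the rescue ever becomes incomplete.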